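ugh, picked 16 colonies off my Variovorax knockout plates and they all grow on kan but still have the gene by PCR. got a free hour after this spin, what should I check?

Check for single crossovers first. Assuming you used a suicide vector, kan selects for integration of the whole plasmid, which usually leaves the gene intact alongside it. If you haven't counterselected yet, those 16 could be exactly the intermediates you need.

Use the hour to set up colony PCRs on about eight, with wild type, plasmid and water controls. Run one reaction for the kan marker, one for the backbone (sacB, if it's there), and one for each junction, pairing a genomic primer outside the arm with a cassette or vector primer. For template, heat a speck of cells in 50 µL water at 95 °C for 10 minutes, spin, and use 1 µL. While that cycles, streak the candidates and the parent on the same batch of kan plates. The gel will probably have to wait until later.

Backbone plus a correct junction means a single crossover. Grow two or three overnight without kan, then, for sacB, plate dilutions on salt-free medium with 10% sucrose. Include kan only if the cassette replaces the gene, since a markerless deletion loses resistance. Without a counterselectable marker, passage and screen for backbone loss, though recloning into a sacB vector is often quicker.

No marker means background resistance, especially if the parent grows too. Test it on 25 to 200 µg/mL kan and repeat at a clean concentration, or switch markers. Marker without either junction suggests surviving E. coli donor, if you mated it in, or integration elsewhere. Restreak and retest, and use a DAP-dependent donor next time. Variovorax is usually yellow and slower, so distrust cream colonies that appear overnight.

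If both cassette junctions are right and the backbone is gone, you probably have a knockout mixed with wild type, or primers that see a paralog. Purify it and use flanking primers. I'd only suspect essentiality once 50 or so properly resolved colonies have all kept the gene.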